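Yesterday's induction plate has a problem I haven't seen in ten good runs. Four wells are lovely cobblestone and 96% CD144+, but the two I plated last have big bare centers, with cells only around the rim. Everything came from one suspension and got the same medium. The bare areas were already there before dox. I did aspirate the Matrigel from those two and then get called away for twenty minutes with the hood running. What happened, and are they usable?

The Matrigel almost certainly dried out. Twenty minutes uncovered by liquid in a running hood is plenty, and cells attach poorly to the dried film. The center dries first while the meniscus keeps the rim wet, which gives exactly the ring you saw. With the gaps present before dox and four good wells from the same suspension, there's no reason to suspect your cells or the induction.

I'd leave those two out of anything quantitative and carry on with the four good wells. The rim cells may well be endothelial, but they were induced at a different local density, which can change conversion, so don't assume they share the 96% or pool them with the rest.

If you need the extra cells, harvest those wells separately and check CD144 on a small sample. If they're comparable, replate onto a fresh coating at your usual density and use them for pilot stains or practice. If purity is low, CD144 beads would rescue them, though it's rarely worth it for two sparse wells. I wouldn't wait for the centers to fill in.

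Next time, have the suspension ready first and aspirate only one or two wells at a time, filling them straight away. If you're called away, leave the Matrigel on or add medium to any emptied wells. Should one dry anyway, use a spare or recoat for an hour at 37°C. Coating one extra well per run is cheap insurance.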